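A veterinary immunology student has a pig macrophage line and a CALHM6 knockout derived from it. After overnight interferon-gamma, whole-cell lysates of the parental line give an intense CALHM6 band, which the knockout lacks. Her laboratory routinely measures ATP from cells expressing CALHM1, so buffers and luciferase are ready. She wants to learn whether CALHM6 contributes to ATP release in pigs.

The band comes from whole-cell lysate, so it does not show how much CALHM6 is at the surface.

**1. Can she reuse the laboratory's CALHM1 assay?**

She would risk a false negative. That assay opens surface channels by briefly withdrawing calcium, which yields no detectable CALHM6-dependent ATP even after strong induction. The likely explanation is that CALHM6 is mostly intracellular in mammalian cells and must be recruited to the surface.

**2. How should she collect her samples?**

She should let ATP accumulate during prolonged stimulation while protecting it from breakdown.

1. She plates fresh, resting cells of each line at 150,000 per well in 48-well plates. Densities should match because cell contact may matter.
2. She uses culture medium with its usual calcium and magnesium and no chelator.
3. She adds 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM of the ecto-ATPase inhibitor ARL 67156 at the same time.
4. She gives comparison wells of each line ARL 67156 alone.
5. She incubates for three hours at 37°C, never replacing the medium, since it holds the accumulating ATP.
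6. She measures the supernatants with luciferase, using nanomolar standards prepared in that medium.

**3. What should she calculate, and how far can she trust it?**

Dependent release equals (stimulated − unstimulated parental) − (stimulated − unstimulated knockout). She should be ready to resolve something on the order of 10 nM, depending on volume and cell number. A little lysis could supply that much, so she needs an LDH assay. She should also check how much added ATP survives three hours, particularly in serum.

Support for the procedure is thin and comes from mice, so she should sample several times in a pilot. A positive result would show that release depends on CALHM6, without proving that ATP passes through its pore or that calcium is required.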